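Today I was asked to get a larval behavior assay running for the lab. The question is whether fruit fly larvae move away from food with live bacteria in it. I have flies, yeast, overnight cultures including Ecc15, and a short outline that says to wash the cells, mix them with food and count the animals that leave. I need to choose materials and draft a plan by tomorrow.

My instinct is to pour plain agar so that the arena contributes nothing. But the bacteria will be sitting on it too, and they will be in stationary phase. Ecc15 apparently has to start metabolizing again before it repels anything, and yeast paste will not do the job alone. With plain agar or agarose, I could get beautifully consistent negatives from larvae that were never given a cue.

So I will pour LB agar. I will stir 100 µL of cells at OD600 200 into 0.5 g of yeast, set out 100 µL patches and give them half an hour on the bench. Then each gets at least 40 rinsed second instars, kept dark and counted repeatedly over 2.5 hours.

Could LB itself tempt them out? It should not, and clean yeast will check that, alongside density-matched dead cells and harmless E. coli. I also want live Ecc15 on agarose for comparison.

Other species may not repel even on LB. For those, I will vary substrate and duration, keep Ecc15 as my positive control, and claim nothing beyond those conditions.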